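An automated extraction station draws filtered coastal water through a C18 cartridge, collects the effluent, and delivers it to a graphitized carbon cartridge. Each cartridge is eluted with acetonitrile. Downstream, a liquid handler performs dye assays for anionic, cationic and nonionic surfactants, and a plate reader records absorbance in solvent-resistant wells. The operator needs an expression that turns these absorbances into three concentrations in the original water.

Begin with mass balance. For any class, the recovered amount is C₁V₁ + C₂V₂, where C and V are each redissolved extract's concentration and volume.

Amounts add, but dye responses need not. Write the blank-corrected cationic absorbance as m × f × C, where m is the calibration slope and f is the fraction left unmasked. As anionics increase relative to cationics, f falls towards zero. Likewise, a cobalt thiocyanate reading contains the nonionic signal plus an unwanted cationic contribution. Both effects arise in solution, whatever instrument reads the colour.

C18 mainly recovers anionics and carbon mainly recovers cationics, with nonionics on both. Separate extracts therefore keep f higher for most of the cationics and spare the C18 nonionics much of the inflation. Pooling discards both benefits.

It follows that the station must dry, redissolve and assay each eluate separately. Separation is incomplete, so both need all three assays. Compute C = D × (A − A_blank)/m, with cartridge-specific blanks and extra dilution D, and then (C₁V₁ + C₂V₂)/V_sample. Check f by spiking replicate extracts with cationic standard.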